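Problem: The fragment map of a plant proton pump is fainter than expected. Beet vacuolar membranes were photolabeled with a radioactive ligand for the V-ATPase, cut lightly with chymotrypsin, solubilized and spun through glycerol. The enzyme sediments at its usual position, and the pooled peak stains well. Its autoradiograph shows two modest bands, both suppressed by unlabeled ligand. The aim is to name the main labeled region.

Possible cause: A labeled piece may have left the cut enzyme in detergent. Longer exposure of the peak gel cannot recover it. Normal sedimentation offers little reassurance, because the rate varies roughly as mass^(2/3) at fixed shape and density. A complex that is 12% lighter travels only about 8% slower. Support for this explanation is limited, and detergent's role is unproven, so test it as follows.

Find the label. Spin undigested material alongside digests labeled with and without excess competitor. Examine every fraction and each pellet on gels for both radioactivity and protein.

Establish whose label it is. Submit all competable bands for N-terminal sequencing or mass spectrometry. Above all, do not dismiss the crowded top of the gradient as contamination. A pump fragment can travel beside unrelated ligand-binding proteins, and neither competition nor position tells them apart.

Cross-check without a gradient. Label purified enzyme, digest it and put the whole reaction on a gel. A labeled band seen here but absent from the peak points to shedding, with the caution that purified enzyme may label or cleave differently. Check also that your summed fragments account for the label in undigested enzyme.

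Recalculate. For labeling per unit protein, take each fragment where it actually sediments and subtract its label-to-stain ratio with competitor from the ratio without. For its share, add its loading-corrected competable signal across fractions and divide by the sum for all pump fragments. Shares based on the peak must be multiplied by (1 − f), where f is the proportion of label in shed regions. Without f, restrict the claim to the peak.

Redraw the map. Group precursors with their products and use overlapping unlabeled pieces to narrow the candidates, allowing for uncertain gel-based ends. Intensity depends on crosslinking efficiency, so infer neither affinity nor site number. Separate regions may border one pocket.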